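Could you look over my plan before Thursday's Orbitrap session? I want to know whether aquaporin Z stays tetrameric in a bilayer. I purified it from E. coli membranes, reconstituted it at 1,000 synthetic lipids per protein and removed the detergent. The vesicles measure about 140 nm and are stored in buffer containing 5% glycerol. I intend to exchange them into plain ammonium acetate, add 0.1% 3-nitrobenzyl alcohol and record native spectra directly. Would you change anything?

Your plan suits this sample. I would reconsider it for vesicles made directly from cell membranes, which carry only about 30–50 lipids per protein and tend to aggregate. For those, 5% glycerol is a sensible starting additive because it stabilizes the membrane while supplying the mild supercharging they need.

Your protein came from cells, but you rebuilt its bilayer at 1,000 lipids per protein. It is uncrowded, and there is at least twenty times as much lipid to disperse, so a strong agent is appropriate.

1. Exchange into ammonium acetate, removing the storage glycerol as usual.
2. Confirm by light scattering that the vesicle size is unchanged.
3. Add 0.1% 3-nitrobenzyl alcohol and spray, keeping emitter size and position consistent between runs.
4. Raise source activation gradually until protein charge states resolve, keeping collision-cell energy low for the survey.
5. Compare the measured mass with four times the monomer mass. Then isolate the candidate tetramer, eject a subunit and check that the product masses and charges add up to those of the precursor.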